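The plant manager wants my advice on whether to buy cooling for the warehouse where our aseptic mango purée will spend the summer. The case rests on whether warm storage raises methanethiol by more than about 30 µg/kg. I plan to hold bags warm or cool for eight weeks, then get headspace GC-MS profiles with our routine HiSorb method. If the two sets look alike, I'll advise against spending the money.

They could look alike simply because the sampler misses the thiol in both. Steel-cored PDMS and DVB/CWR/PDMS HiSorb probes can do that in mango purée spiked to hundreds of µg/kg, far beyond the difference I care about. I'll use thin-film SPME alongside a glass-jacketed PDMS stir bar, which is good to around 5 µg/kg.

My first job is recovery, since this doesn't come out the same in every lab and my target is native thiol. I'll give both samplers 150 minutes at 40 °C over our own purée, with no spike and with just methanethiol at 10 and 100 µg/kg, three vials each. A probe that recovers it without extra polysulfides can stay. If nothing recovers it, I'll go through the standard, matrix, film coating, trap and desorption settings.

For the stored bags, I need one film and one bar per vial, baked under nitrogen at 230 °C for an hour, or three when reused. They'll hang over 3 g of purée with internal standard in a sealed 20 mL vial, unstirred, for that same time and temperature.

Both then go into one tube, splitless at 50 mL/min. I'll program 1.5 minutes at 30 °C, a 100 °C/min ramp, and five minutes at 240 °C. The Tenax TA trap will sit at −10 °C before five minutes at 240 °C, feeding the 60 m wax column without a split.

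I'll build the curve in purée over 5 to 100 µg/kg. Dividing the standard deviation of the bottom standard's response by the slope, then multiplying by 3 and 10, estimates my detection and quantitation limits. Any reading under 5 µg/kg needs its own spikes.

I'll base the cooling advice on the warm-minus-cool difference from the film and bar, and accept "no increase" only once spikes come back from both sets.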